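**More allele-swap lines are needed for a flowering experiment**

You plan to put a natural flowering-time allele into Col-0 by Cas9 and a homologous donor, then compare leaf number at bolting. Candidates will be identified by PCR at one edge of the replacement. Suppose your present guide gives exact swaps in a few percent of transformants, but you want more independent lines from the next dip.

Most people would first add guide cassettes. At Arabidopsis ROS1, however, where one guide is efficient, carrying three or four makes exact knock-ins severalfold rarer while single-junction positives remain frequent. An edge PCR would miss such a loss.

Other loci may behave differently, and labs report mixed outcomes, so run one cassette against three at your gene. Score only correct, complete swapped alleles, amplified with primers outside both homology arms. While that answer is pending, get your extra lines by dipping more plants with the single-cassette construct.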